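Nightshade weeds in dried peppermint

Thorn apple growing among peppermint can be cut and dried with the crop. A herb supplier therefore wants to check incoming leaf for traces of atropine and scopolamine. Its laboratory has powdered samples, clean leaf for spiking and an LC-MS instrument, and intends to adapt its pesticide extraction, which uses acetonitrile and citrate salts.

Most analysts would first wet the leaf. However, both alkaloids are charged at citrate pH, and water can markedly reduce their signal, probably by holding them in the discarded layer. Begin instead by shaking 2.5 g of dry powder in 20 mL of acetonitrile alone for 30 minutes before adding salts. The evidence is slim and comes from tea, so compare raw peak areas from spiked peppermint prepared both ways, and hydrate only if that helps. Internal standard correction hides the loss. Check naturally contaminated leaf against acidified aqueous methanol extraction.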